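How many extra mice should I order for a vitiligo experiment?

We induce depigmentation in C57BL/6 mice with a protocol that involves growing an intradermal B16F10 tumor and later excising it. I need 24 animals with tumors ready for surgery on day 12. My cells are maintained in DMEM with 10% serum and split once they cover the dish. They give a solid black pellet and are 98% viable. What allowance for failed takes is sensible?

Replace the culture before calculating your order. A black pellet from full dishes points to overgrown cells, which give smaller or missing tumors and poorer vitiligo induction. Trypan blue cannot reveal that change.

Thaw another vial, passage it three to five times, always below 80% confluence, and use cells that pellet gray to white. Over 90% of mice should then have tumors exceeding 2 mm on day 4. Dividing 24 by 0.9 gives about 27 mice, to which you should add a few for chance and other losses.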